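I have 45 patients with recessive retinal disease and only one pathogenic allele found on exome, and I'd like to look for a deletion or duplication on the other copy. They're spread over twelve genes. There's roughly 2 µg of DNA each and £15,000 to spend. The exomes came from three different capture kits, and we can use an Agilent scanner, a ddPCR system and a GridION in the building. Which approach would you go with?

I'd use a custom Agilent 8x60K CGH array. Tile all twelve genes, including introns and about 50 kb either side, every 100 to 200 bases, with denser exon coverage and a backbone for normalisation. Seven slides cover everyone plus controls and repeats, using 200 to 500 ng each. Allow roughly £8,000 to £10,000, subject to a quote.

Small real events score low, so call permissively (ADM-2 threshold 6, two probes). Prioritise calls where at least a third of probes approach the full single-copy shift, and inspect each patient's gene by eye.

Confirm hits by ddPCR or junction PCR, and test relatives to establish that they lie on the other allele. Exome depth analysis within each kit is worth trying meanwhile, but cannot exclude small events. Screening by ddPCR would need too many assays.

Keep the remaining DNA and money for GridION adaptive sampling in a few strong unsolved cases. It can find inversions, insertions and deep intronic variants, but would probably exceed your budget for all 45.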